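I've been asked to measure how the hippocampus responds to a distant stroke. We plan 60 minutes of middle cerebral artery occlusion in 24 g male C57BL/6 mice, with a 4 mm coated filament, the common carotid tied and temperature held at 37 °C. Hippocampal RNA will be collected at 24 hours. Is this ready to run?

Cooling under anaesthesia is the usual worry, but temperature is controlled. What bothers me is that we interrupt a supply line upstream of the target. Whatever else shares that line can fail too, and the target takes the blame. In immune cells, depleting Sec22b to stop one delivery route can also remove a separate set of endosomes, possibly by misrouting.

About half of these mice depend on carotid flow for the posterior cerebral artery. Closing the carotid can therefore infarct the hippocampus and roughly double the lesion. My "distant response" could be local tissue death.

So it isn't ready. I'll enter through the external carotid stump and keep the common carotid open, temporarily tie the pterygopalatine artery to limit collateral flow, and use a 1.5 mm coating to spare the posterior artery's origin. Labs report mixed results, so I'll first section pilot brains for hippocampal and thalamic infarcts.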